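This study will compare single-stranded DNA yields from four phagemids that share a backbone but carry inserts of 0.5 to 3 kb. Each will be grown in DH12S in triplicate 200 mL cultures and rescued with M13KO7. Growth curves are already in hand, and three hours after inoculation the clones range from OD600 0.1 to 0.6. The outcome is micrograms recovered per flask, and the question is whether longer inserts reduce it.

Each flask will be infected when it reaches OD600 0.6, at its final volume, and never diluted afterward. Yield follows the number of cells initially infected, so infecting everything at three hours could penalize slow growers several-fold and mimic an insert effect. Neither overnight growth nor surplus helper would close that gap. Every flask will receive about 3 × 10¹¹ pfu, and its density at infection will be reported beside its yield. Because laboratories disagree about this effect, we will also compare one clone by gel after infection at 0.1 and 0.6, holding phage per cell constant.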